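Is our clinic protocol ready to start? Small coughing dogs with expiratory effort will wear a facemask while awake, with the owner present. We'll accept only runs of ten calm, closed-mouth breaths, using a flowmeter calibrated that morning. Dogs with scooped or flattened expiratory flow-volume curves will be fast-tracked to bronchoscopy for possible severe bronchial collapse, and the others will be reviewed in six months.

Most people would ask about panting, but your rule for accepting breaths deals with that. I'd look instead at making the decision from a curve whose horizontal axis is an accumulated amount. Such curves allot space by contribution, so a stage that is lengthy but unproductive is easily overlooked.

With severe collapse, that stage is the end of expiration. These dogs can blow out nearly everything early and then keep exhaling feebly for about three times as long, yet produce neither a scoop nor a plateau on the loop. Some of the patients you most want to examine would wait six months.

Before starting, add flow-time and volume-time plots and measure the tail on them. Take each dog's median share of expiration spent below 25% of peak flow after the peak, and flag values above 0.14. Also flag an area under the remaining-volume curve of 31% or less of tidal volume multiplied by expiratory time. Inspect the traces if the two disagree. Both cutoffs are provisional and may not distinguish other causes of cough, so validate them against blinded bronchoscopy, and still refer clinically worrying dogs whose results are normal.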